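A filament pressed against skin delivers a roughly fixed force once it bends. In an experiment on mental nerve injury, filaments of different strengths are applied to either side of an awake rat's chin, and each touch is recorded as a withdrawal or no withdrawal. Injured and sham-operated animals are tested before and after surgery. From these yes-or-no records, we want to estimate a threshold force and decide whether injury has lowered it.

**Begin with what causes movement.** A rat moves from curiosity as well as discomfort, so it must be occupied. Train it for about 12 days to rear and eat biscuit continuously from your fingers, removing the food if it snatches. Test in the home cage after an ethically approved overnight fast, pressing perpendicularly and off the midline. Only flinches and fast withdrawals count.

**Model the response.** Suppose that the probability of withdrawal at force F is Φ((log10 F − μ)/σ), where Φ is the cumulative normal. The threshold, at which half of touches succeed, is 10^μ.

**Choose the range.** Locating μ requires forces on both sides of it. Feeding rats have thresholds averaging about 16–32 g, so a series ending at 15 g often shows only that the threshold lies somewhere higher. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g. The mean log step is δ = log10(40/1.6)/7 = 0.20.

**Sample near the midpoint.** Start at 8 g, going down after withdrawal and up otherwise, until six responses surround threshold. Taking σ = δ, fit μ by maximum likelihood, or use μ = X + kδ, with X the final log force and k from Dixon's table. Record complete nonresponse as 40 g and flag it.

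**Separate the sides.** If both start equal, then:

uninjured threshold − injured threshold = rise on the uninjured side + fall on the injured side.

Only the last term represents hypersensitivity. Yet the uninjured threshold can roughly double within three weeks, opening a gap of around 16 g with no fall at all. Therefore take three baselines, calculate each side's own change, and compare it with shams, holding fasting and rewards constant.

The rise is unexplained, and both it and the force range rest on one laboratory's work. Verify them by inspecting your baselines and each side's time course.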